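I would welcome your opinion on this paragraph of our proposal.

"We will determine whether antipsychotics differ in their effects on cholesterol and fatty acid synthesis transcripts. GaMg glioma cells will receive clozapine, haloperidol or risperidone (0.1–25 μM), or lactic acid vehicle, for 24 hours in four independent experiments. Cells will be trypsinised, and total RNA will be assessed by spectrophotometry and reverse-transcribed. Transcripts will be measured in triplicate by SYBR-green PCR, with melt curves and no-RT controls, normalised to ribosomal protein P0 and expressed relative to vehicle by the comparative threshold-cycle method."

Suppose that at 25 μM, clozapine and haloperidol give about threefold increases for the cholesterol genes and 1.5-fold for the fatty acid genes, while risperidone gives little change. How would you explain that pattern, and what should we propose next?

Let's start with what separates treated wells from vehicle besides the drug. Lactic acid cancels if its concentration matches across doses, and the likely trace is small against the medium's buffering. P0 cancels only if treatment leaves it unchanged. A one-third fall could produce the 1.5-fold rise, but it would inflate every target equally, leaving the twofold gap between pathways. We can check its threshold cycles at equal RNA input.

Next, do equal doses mean equal exposure? Clozapine and haloperidol are lipophilic weak bases that accumulate in lysosomes and can hinder cholesterol delivery to the endoplasmic reticulum. Risperidone is less lipophilic and should do this less. That is a real drug difference, although 25 μM exceeds therapeutic plasma levels roughly tenfold or more for clozapine and hundreds of times for the others.

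So we would read the pattern as genuine SREBP activation, mainly of SREBP-2, which favours cholesterol genes, with a weaker SREBP-1 response. Dopamine D2 blockade fits poorly because risperidone is a potent antagonist. The paragraph stands, and we should next propose SREBP cleavage blots, filipin staining, labelled acetate incorporation and reversal by 25-hydroxycholesterol, using the lower doses to judge clinical relevance.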